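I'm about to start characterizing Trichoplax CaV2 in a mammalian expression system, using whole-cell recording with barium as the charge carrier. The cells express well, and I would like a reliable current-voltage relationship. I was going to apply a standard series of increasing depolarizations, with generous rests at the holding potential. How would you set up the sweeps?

Put a 50 ms step to -200 mV immediately before every depolarization. Without it, this channel's barium current shrinks as you keep pulsing, even with minute-long rests at -100 mV, so your later voltages will read too small and distort the curve.

Hold at -100 mV, give the prepulse, move directly into a 200 ms test, and start with 30 s between sweeps. Watch for seal damage. The reason this works is unknown, so check it by repeating one voltage with and without the prepulse. With it, the peaks should stay constant.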